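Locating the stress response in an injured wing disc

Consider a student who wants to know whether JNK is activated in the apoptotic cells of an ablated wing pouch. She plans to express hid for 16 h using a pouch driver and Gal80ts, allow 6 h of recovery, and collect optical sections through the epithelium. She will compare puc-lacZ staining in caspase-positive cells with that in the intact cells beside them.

An ablation schedule helps determine which cells appear to respond. The student's schedule gives reporter induction in survivors and strongly reduced staining in dying cells. Shortening the pulse to 6 h, with recovery unchanged, labels both populations. Omitting the recovery from that short pulse gives active caspases but little induction. The same genotype can thus suggest that survivors respond, that both populations respond, or that neither does.

She should therefore add a short pulse with recovery, at the cost of killing fewer cells. With ptc-Gal4, rearing at 18 °C followed by 6 h at 30 °C and 6 h at 18 °C works, and she can check these times with her own driver. The comparison should include her original schedule, discs fixed as the pulse ends, and hid-free discs shifted identically. GFP should define the driver domain, where survivors have themselves encountered Hid and so cannot demonstrate signaling from neighbors.

Matching patterns allow her to keep her protocol and draw a conclusion for those times. If the patterns diverge, she should run a time course and describe each under its own schedule.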